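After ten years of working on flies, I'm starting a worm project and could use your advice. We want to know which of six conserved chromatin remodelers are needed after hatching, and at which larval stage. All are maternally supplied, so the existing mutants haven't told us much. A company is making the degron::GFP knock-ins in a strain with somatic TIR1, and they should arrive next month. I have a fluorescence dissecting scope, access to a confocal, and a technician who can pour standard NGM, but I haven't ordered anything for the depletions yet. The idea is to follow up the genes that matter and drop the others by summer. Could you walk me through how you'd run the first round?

I would first deplete all six continuously from L1, then map the timing only for those with a phenotype.

Ask the company now which TIR1 you are getting. For wild-type TIR1, order both IAA and water-soluble K-NAA, and screen on 4 mM K-NAA (0.90 g per liter). For TIR1(F79G), order 5-Ph-IAA and start at 5 µM. Your technician can add any of these to NGM cooled to 55°C, store the plates dark at 4°C, and seed them with OP50. Get the parental TIR1 strain early to practice bleaching and staging.

- Check each line without auxin first, because the tag or background degradation can cause defects. Confirm nuclear GFP on the confocal, as endogenous levels may be too dim for your dissecting scope.
- Measure depletion by imaging about ten larvae after 0, 1, 2 and 4 hours on auxin. Ignore the autofluorescent gut granules, and expect germline GFP to remain.
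- Bleach adults, hatch the eggs overnight in M9, and plate about 50 L1s per plate at 20°C. Run every line and the parent with and without auxin, on three separate days. Score stage, size, movement and survival at 24, 48 and 72 hours, then vulval defects and fertility at 96 hours.
- With wild-type TIR1, repeat every negative or weak result on 4 mM IAA (10 mL per liter of a 400 mM ethanol stock), including the parent and 1% ethanol controls. A line can arrest on one auxin yet arrest later or reach adulthood on the other. Neither is consistently stronger, and GFP loss won't tell you which to trust, so count reproducible arrest on either as a hit.
- For the hits, start auxin at about 0, 16, 26 and 36 hours after feeding, roughly L1 through L4, confirming stages by anatomy. The latest start that still gives the defect shows how late the protein is needed. Shifts off auxin are harder to interpret because recovery can take many hours.

Maternal protein is also tagged in homozygous lines, so it will be degraded too. L1s take time to clear it, however, so add auxin to the hatched larvae a couple of hours before feeding to test the earliest requirements.

Before dropping a gene, confirm normal development and GFP loss across somatic tissues on each auxin at 4 mM (or 50 µM 5-Ph-IAA for F79G), ideally with feeding RNAi, since traces of a remodeler may suffice. If two are paralogs, deplete them together. Allow about six weeks, and freeze every line on arrival, a luxury you didn't have with flies.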